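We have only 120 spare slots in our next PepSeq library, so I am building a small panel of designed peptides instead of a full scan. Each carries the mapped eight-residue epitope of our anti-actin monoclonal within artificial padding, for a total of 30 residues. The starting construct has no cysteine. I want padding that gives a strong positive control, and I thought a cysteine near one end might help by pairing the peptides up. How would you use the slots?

I would expect that cysteine to weaken your control. Pairing suggests an avidity gain, but in PepSeq a lone cysteine usually costs enrichment, even well away from the epitope. This expectation comes from few antibodies and its cause is unproven, so let the panel check it.

1. Choose six padding positions spread over both sides, and put all 19 replacements at each. These 114 variants let you separate amino acid effects from position effects.
2. Use the remaining slots for the starting construct and alternative cysteine-free paddings.
3. Run triplicates and buffer-only controls, making sure the wider library supplies plenty of nonbinders.
4. Divide each variant's mean Z by that of the starting construct. The median of the six cysteine ratios estimates the penalty.
5. Plot the other ratios by amino acid. Expect some substantial rises and falls, with no residue reliably helping or hurting.

Pick a cysteine-free construct that scores well in every replicate, and keep its exact sequence. Shifting the epitope and changing its padding can alter Z severalfold.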